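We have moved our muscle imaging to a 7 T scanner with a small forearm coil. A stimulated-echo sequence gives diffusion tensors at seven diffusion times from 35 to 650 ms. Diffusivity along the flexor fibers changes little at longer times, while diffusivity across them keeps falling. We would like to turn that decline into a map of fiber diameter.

Water initially moves with free diffusivity D0, then meets membranes. The random permeable barrier model describes the resulting radial decline through a time scale τ and membrane density ζ, giving diameter a = 2√(D0·τ)/ζ and permeability κ = √(D0/(4τ)).

Because τ and ζ trade off, voxel fits need constraints. Axial diffusivity (AD) seems a natural D0, but probably exceeds it. A curve starting too high must fall further to reach the data, so ζ rises and τ shortens. Hence a shrinks and κ grows.

D0 should therefore come from the radial curve. Fit all three parameters to each subject's regional average, and divide D0 by mean AD above 50 ms. Healthy legs give about 0.9, without histological confirmation, so establish your own cohort ratio. Fix D0 to that ratio times each subject's AD, and bound τ around the regional estimates. Match each voxel against 100 noise-matched random dictionaries of 1,000 curves (ζ 0.1–3), taking the median best match.

It follows that κ mostly restates your constraints. Compare diameters instead, checking against regional fits and random parameter draws, which also look realistic.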